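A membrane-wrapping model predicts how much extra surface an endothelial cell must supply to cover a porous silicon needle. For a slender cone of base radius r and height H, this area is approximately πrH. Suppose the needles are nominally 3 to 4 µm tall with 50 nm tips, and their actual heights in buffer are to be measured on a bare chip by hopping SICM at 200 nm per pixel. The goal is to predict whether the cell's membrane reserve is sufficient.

The usual approach is to scan vertically and subtract the floor from each peak, assuming that the probe exaggerates width but preserves height. For these needles, that assumption fails. At 200 nm per pixel they can be lost from the image entirely, and the model would then predict almost no membrane demand on a chip covered in spikes.

First make the needles visible by inclining the pipette, together with its hopping axis, to about 33° above the substrate. Plan the motion around the tallest expected needle. Hops should exceed H/sin θ, which is about 7.3 µm for a height of 4 µm. Each such needle shades a distance of roughly H/tan θ, or 6 µm, so the bases of its neighbours may be concealed. Include open floor in the field where possible, and remember that the far faces go unrecorded.

Next, convert the step-like raw profiles by correcting the slope and then rotating the data. This is a practical way to recover shape, but how faithfully it gives heights and widths is still an open question. Since the predicted area is proportional to both H and r, errors in either pass straight into the answer. Compare both with side-view electron micrographs of a matching chip.

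Where vertical measurement is required, for example for its lower noise, qualify it beforehand. Choose a spare patch without cells whose needle height is known. Scan with the intended settings, preferably pixels of at most 25 nm and the smallest current reduction that works stably as a setpoint. Then inspect that patch and its unscanned neighbours by tilted SICM or electron microscopy. If the needles were recorded at full height and are unharmed, retain the settings unchanged. If they were absent, too low or damaged, use the inclined pipette.

For this model, enter no zero heights from flat vertical images. Calculate membrane demand from the inclined scans once their dimensions have been checked against the micrographs.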